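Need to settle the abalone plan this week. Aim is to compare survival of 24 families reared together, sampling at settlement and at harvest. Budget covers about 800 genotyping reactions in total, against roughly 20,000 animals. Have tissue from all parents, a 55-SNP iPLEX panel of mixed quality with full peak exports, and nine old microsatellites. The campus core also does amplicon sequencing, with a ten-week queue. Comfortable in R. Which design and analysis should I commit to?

I'd genotype individuals on one iPLEX multiplex, assign them to parents, and compare each family's share at harvest with its share at settlement. Pooling is tempting, but with 24 families and 55 uneven SNPs, small allele frequency errors could swamp the survival differences.

Your panel probably occupies two wells, so use the peak exports to choose 30 to 40 clean, informative SNPs that the core can fit into one. Before rejecting a SNP for smeared homozygotes, replot it with each peak's area uncertainty subtracted from its area, as the smear may just be baseline noise. Type the parents first and simulate offspring in R with 1% error, aiming for at least 95% correct assignment. Drop markers showing null alleles, which are common in abalone, and reserve the microsatellites for ambiguous animals.

Allow about 100 reactions for parents, a spat extraction trial and repeats, leaving 350 per time point. Equalise larval contributions as far as possible, and sample randomly across plates and tanks before any grading, or growth differences will look like survival. Keep a couple of thousand harvest clips and some spare spat in ethanol.

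Assign families by likelihood, using your known crosses. Then fit a binomial GLM with cbind(harvest, settlement) as the response and family as the predictor for an overall test. For ranking, make family a random effect in lme4 to shrink the noisy extremes. Total stock counts at both dates convert the shares to absolute survival.

The limitation is precision. With about 15 animals per family each time, the 95% interval on relative survival runs from roughly half to double the estimate, so you'll find very large differences but won't rank the middle families.

If you need that finer ranking, pooled amplicon sequencing is the better choice, provided you can source and afford a few hundred SNPs. Use several independent pools of about 200 animals per date, with equal tissue from each, sequence the parents individually, and estimate contributions by constrained least squares in quadprog. The queue matters little with preserved tissue, so get a quote before spending the reactions.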